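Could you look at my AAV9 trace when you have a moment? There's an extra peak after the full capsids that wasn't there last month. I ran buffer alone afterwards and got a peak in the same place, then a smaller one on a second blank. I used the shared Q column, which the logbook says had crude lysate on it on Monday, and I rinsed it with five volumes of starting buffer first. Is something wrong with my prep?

Your prep is probably fine. A peak that appears without sample and shrinks with each blank points to carryover, most likely from Monday's lysate. Starting buffer won't remove tightly bound nucleic acid and protein, which leach off with each salt gradient.

Here is what I'd do:

1. Check the extra peak's A260/A280. Around 2 suggests nucleic acid, below 1 suggests protein, and full capsids run about 1.3 to 1.4.
2. Wash with five to ten column volumes of 2 M NaCl, then 0.5 to 1 M NaOH for 30 to 60 minutes, if the column's instructions allow. Clean the sample loop too.
3. Rinse with water, then high-salt buffer, and equilibrate until pH and conductivity match your starting buffer.
4. Run a blank gradient and, once it is flat, inject a small aliquot of your prep.

If the blank still shows the peak, repeat the cleaning with a longer soak or switch columns. I'd only suspect the prep if the peak returns with your sample after a clean blank. In that case, treat an aliquot with Benzonase and rerun it to check for free DNA.

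Any fractions you collected may contain lysate material, including someone else's vector, so keep them out of cells and animals. A dedicated column for purified AAV would prevent a repeat.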